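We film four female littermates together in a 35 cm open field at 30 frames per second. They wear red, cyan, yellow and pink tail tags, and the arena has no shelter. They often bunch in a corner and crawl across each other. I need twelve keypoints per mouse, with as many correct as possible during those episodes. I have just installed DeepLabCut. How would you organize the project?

The usual first move is a multi-animal project, followed by more labeling when gaps appear. But that mode drops points and confuses identities as it assembles and links overlapping bodies, and extra frames do little to fix it. Your tags allow another route.

1. Create a single-animal project with `multianimal=False`, which predicts every named point in every frame.
2. Put identity into the names. This is the essential step: define 48 body parts, from `red_snout` through `pink_tailbase`, with skeleton links only within each mouse.
3. Label all four females by tag, sampling the corner episodes generously.
4. Add about 200 frames at a time until held-out accuracy stops rising.
5. Score held-out crowded and uncrowded scenes as correct points divided by all hand-labeled points. Dividing by predicted points would hide omissions.

Count misplaced points, wrong landmarks and wrong identities separately, since the first two can increase. Expect little benefit when the mice are apart. Support is limited and comes from DeepLabCut 2.2.3, so compare both modes on your own clips.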